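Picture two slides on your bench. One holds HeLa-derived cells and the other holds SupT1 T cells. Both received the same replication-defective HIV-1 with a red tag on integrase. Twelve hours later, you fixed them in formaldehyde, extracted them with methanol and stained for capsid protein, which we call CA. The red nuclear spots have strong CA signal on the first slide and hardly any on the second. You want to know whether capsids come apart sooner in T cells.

You can't tell yet, because an antibody reports only what it can touch. In the nucleus, a host protein called CPSF6 wraps the capsid. In HeLa-derived cells you can get past it with methanol, or with PF74, a compound that competes it off. In SupT1 and primary CD4+ T cells, you need the two together. Nobody knows why, but it means identical staining can manufacture a difference between cell types. And those bright particles in the cytoplasm? They were never hidden, so they prove nothing.

So let's redo it. At ten hours, give the living T cells 15 micromolar PF74, give a sister culture DMSO, and leave both for two hours at 37 degrees. Attach them to coated glass, still in drug. Fix for fifteen minutes in four percent formaldehyde and wash. Now give them ten minutes of ice-cold methanol. Wash in PBS, block, and add your antibody.

The first time, run all four combinations: nothing, drug, methanol, both. Make sure the red tag survives, the drug removes CPSF6 from the spots, and CA outside the nucleus stays the same. The evidence for needing both covers just one T-cell line and activated primary cells, so if you move to macrophages or anything else, test again.

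Next, find your spots in three dimensions using the red channel, so CA-negative ones count too. Divide each spot's mean CA signal by the average for virions on the glass of the identically stained DMSO slide. At the nuclear envelope, expect about a half, because only half the CA goes into the capsid. Inside, you may get more than one, because capsids crowd together. Brightness won't tell you they're intact.

Finally, remember that PF74 changes what you're looking at. It can crack capsids, expose their DNA and push them out of speckles, so ask about integrity, DNA and position without it. Some labs see spots vanish and others don't. Count yours per nucleus against DMSO, and use the shortest pulse that does the job.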